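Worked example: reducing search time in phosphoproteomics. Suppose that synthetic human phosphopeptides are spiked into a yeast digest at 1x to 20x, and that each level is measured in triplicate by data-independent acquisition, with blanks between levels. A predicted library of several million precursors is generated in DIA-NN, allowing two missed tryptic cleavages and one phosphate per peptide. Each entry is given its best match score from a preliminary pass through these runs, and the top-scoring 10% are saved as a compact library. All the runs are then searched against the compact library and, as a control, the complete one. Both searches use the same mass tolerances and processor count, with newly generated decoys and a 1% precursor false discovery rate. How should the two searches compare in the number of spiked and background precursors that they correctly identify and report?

First consider what the compact library contains. Its several hundred thousand entries include nearly all the detectable precursors, but these probably number only tens of thousands. Most of the remainder are absent peptides that happened to match noise or interfering fragments well in these particular runs.

Could this push the error above 1%? A smaller library does not itself force wrong matches, because poor matches can still be rejected. The trouble is how it was chosen. Target-decoy estimation requires false targets and decoys to score alike. Here the false targets have survived a tenfold selection and will meet the same favourable signals again, whereas the new decoys have undergone no selection. The decoys therefore undercount errors, and the acceptance threshold falls too far.

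That looser threshold may admit some additional real precursors, especially weak ones near the 1x level, but it also admits false ones. Spiked peptides can be checked against their known sequences and dilution response, while extra yeast identifications have no such check. For a fair comparison, select targets and decoys together and retain both, or build the library from independent runs. Absent entrapment sequences, added before selection, can measure the resulting error.

The compact search should thus run faster and report more precursors, but at a true false discovery rate above 1%. Correct identifications will probably rise by less than the reported total, and any gain cannot be credited as better sensitivity until the error rates are matched.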